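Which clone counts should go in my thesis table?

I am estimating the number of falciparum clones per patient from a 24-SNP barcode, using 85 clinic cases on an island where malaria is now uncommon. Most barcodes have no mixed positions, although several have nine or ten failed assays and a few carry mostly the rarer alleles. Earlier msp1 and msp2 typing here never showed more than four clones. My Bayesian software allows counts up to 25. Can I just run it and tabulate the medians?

Those unmixed barcodes with failed assays or mostly minor alleles are the ones to watch. In THE REAL McCOIL's categorical method, a generous cap at low transmission can give such single-clone samples counts in the teens. Having no heterozygous calls does not protect them.

Set maxCOI to 4, as your local typing supports, and keep M0 within it. Support for this is simulated, so compare individual estimates across several caps and starting values before tabulating. Distrust any unmixed barcode whose count climbs, and allow more than four only where heterozygosity justifies it.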